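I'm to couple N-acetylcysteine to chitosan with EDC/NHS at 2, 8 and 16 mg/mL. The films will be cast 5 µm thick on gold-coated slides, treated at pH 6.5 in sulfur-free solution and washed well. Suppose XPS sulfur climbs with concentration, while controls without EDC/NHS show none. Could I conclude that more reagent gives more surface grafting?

I'd be reading an element's total as the amount of one attached form. That overstates the form whenever the element has somewhere else to lodge within the instrument's view. With 10–20 nm of chitosan on gold, it does: excess thiol apparently pushes the film off and binds the metal, so sulfur jumps as coating disappears. There, film integrity has to decide the concentration.

But that takes a layer thin enough for displacement to uncover the metal. Mine will be hundreds of times thicker, and XPS samples only the top 10 nm or so. The gold will lie far out of sight, and clean controls would exclude thiol that had merely adsorbed.

So yes, that result would mean more grafting near the surface. I'll plot sulfur against concentration and interpret it in the ordinary way.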